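Until enough time has passed, slow and incapable look alike. A time limit fitted to quick performers therefore undervalues the rest.

Consider worms tested for attraction to a smell. Touch-insensitive mutants huddle together after washing while normal animals crawl away. Left with less time and a staler scent, they probably score below their true attraction.

Or consider the oxidant burst of stimulated white blood cells. It peaks within about 15 minutes in several mammals, but takes nearly an hour in horse blood. Nobody knows why, and protocols may contribute, but a short recording misses the summit.

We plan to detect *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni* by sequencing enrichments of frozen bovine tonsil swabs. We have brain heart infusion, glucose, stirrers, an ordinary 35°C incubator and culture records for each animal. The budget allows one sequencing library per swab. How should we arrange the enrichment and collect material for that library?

One library means one deadline for organisms with different speeds, and any that lag behind it will be underrated.

- **Prompt worms and early-peaking mammals:** probably *M. haemolytica* and the bulk flora.
- **Huddled mutants and horses:** possibly *H. somni* and *P. multocida*.
- **Misleadingly low score:** few reads, taken to mean absence.

The match has a limit. Extending a light recording keeps the earlier readings, whereas a later harvest replaces the earlier one, and a species' share can fall. Simply waiting as long as possible won't do.

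With dry-frozen nasopharyngeal swabs, aerated glucose broth can enrich *H. somni*, although pure cultures are said to need CO₂ and supplements. It peaks near 14 hours, after both *M. haemolytica* (8) and total 16S (10) have settled. These tentative times need checking for tonsils. Stir known-positive and known-negative swabs individually in 14 mL with 1% glucose under air-permeable seals. Collect 1 mL initially and every two hours from 8 until at least 16. Plot each species' qPCR by culture status, and make the libraries at the time when all three are jointly highest in positives.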